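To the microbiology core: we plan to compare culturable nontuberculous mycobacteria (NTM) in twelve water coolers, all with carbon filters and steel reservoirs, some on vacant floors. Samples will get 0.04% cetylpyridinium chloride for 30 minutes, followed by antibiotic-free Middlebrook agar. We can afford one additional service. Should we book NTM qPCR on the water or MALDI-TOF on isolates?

Your comparison gives everything that survives a treatment the same name, and such pooled readings overstate the intended part. In DNA binding gels, for instance, DNA saved from precipitation can be mistaken for DNA released from its binding site.

Here, surviving bystanders could make little-used coolers look worst. That needs checking in coolers, but stagnant, high-background tap water can yield under 10% confirmed NTM by your method, versus at least 75% from cleaner taps. High qPCR results can accompany that failure, so they would settle nothing.

Please book MALDI-TOF. We will identify a random 10% or more of each sample's colonies and multiply its count by the fraction confirmed. Run heterotrophic plates yourselves, and tell us which samples reach thousands per millilitre, so that we can pick extra colonies from those.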